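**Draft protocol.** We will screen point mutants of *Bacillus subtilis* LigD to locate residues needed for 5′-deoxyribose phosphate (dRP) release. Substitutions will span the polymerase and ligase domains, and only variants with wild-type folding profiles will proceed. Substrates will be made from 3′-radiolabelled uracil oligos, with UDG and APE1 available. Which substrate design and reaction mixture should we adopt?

**Comments.** Misfolding is the usual objection to mutant screens, but your entry criterion addresses it.

Consider instead that you are separating one function from those that accompany it. Components studied alone often underperform because their surroundings held them in working shape. Trimers of the scaffold gephyrin, for example, fail to assemble stably with collybistin in plain buffer, probably for want of a self-contact, while brain lipids restore assembly.

Your missing support would be the nucleotide beside the dRP, absent after UDG/APE1 treatment. In minimal buffer even wild type would look defective.

Unlike Pol β, this enzyme releases dRP detectably only after that gap is filled, although release itself needs no metal. Manganese and 10 µM templated nucleotide permit filling, but polymerase mutants could then masquerade as lyase mutants. Bypass synthesis:

1. Anneal two adjacent strands covering every template base, with an extra, unpaired 5′-phosphorylated deoxyuridine on the downstream strand.
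2. Generate the dangling dRP with UDG alone.
3. Incubate 60 nM enzyme with 0.5–1 nM DNA for 30 minutes at 30°C, without nucleotides, with and without 0.6 mM MnCl₂.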